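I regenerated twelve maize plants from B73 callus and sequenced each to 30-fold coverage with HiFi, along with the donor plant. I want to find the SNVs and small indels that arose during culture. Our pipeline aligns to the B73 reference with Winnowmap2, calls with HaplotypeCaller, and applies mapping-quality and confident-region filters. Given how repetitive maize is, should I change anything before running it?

Run it as planned. Winnowmap2 tends to fall behind minimap2 when a plant differs structurally from its reference. In such plants, reads from unrepresented sequence can land confidently on related repeats and produce false variants inside trusted regions. Your plants are B73 mapped to B73, so essentially every read has a correct location available. You have no reason to switch aligners or trace simulated reads to their origins. Call at ploidy 2, apply your normal filters, subtract variants present in the donor, and inspect the read support for the remaining candidates.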